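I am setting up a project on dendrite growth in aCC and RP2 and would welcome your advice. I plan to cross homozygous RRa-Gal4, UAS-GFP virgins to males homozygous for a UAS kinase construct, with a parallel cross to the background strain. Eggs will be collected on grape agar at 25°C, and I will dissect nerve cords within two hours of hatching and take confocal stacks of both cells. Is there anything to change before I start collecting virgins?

You can keep those crosses. The concern with outcrossing RRa-Gal4 applies to third instars, where one driver-GFP chromosome tends to label aCC alone and RP2 work calls for homozygotes. You are dissecting newly hatched first instars. In embryos and at that age, a single copy can give expression and effects in both neurons, so there is no reason to spend generations building a new stock.

Run the two crosses side by side, which gives both groups one copy of driver and reporter. Clear the plates of larvae before each collection to keep ages matched. In the first cords, identify both cells by position and axon path, and note how often each is labeled. Laboratories have had varying results with this line, which makes that quick look worthwhile. Confirm kinase overexpression in each cell type too.

Then image the same segments with fixed settings, trace only dendrites you can assign to one neuron, and compare genotypes blind, treating the animal as the replicate. Revisit copy number only if you later follow RP2 into late larval life.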